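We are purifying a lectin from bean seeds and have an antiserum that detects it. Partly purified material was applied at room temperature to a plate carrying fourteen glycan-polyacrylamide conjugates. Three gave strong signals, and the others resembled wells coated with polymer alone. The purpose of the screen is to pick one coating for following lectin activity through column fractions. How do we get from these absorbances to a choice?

Start with what produces colour in a well. The conjugate must adsorb, its glycan must be displayed in a form the lectin can use, and the lectin must stay bound through washing. Sticking to the polymer or plastic adds background. To a working approximation:

Measured absorbance = glycan-dependent signal + background.

Wells with glycan-free polymer estimate the second term, which gives:

Corrected signal = conjugate absorbance − polymer-only absorbance.

A value near zero has more than one explanation. The lectin may not recognize the glycan, or the spacer, density or carrier may be unsuitable. This is why anyone reporting non-binding should test both albumin and polyacrylamide conjugates, include 4°C, and check naturally presented glycans, even after verifying the coating.

A large, specific value has no such ambiguity, because every requirement for binding must have been met. Your purpose is to obtain one working coating, and you already have three candidates. A ligand missed among the other eleven would not undermine that choice. One carrier is therefore enough, and the ordinary procedure follows.

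1. Repeat the three hits at about 10 µg/ml coating, with polymer-only and no-lectin wells, to establish reproducibility.
2. Titrate the lectin preparation and calculate the corrected signal at each dilution.
3. Choose a conjugate with a strong, consistent response over a useful dilution range.
4. Preincubate the lectin with that conjugate in solution, starting near 400 µg/ml. It should reduce binding, while a non-binding conjugate should not.
5. Assay the fractions on this coating at room temperature, diluted below saturation, with a reference sample on each plate.

Record the chosen conjugate and temperature in the purification protocol, and pool the active fractions. Nothing in that record requires a claim about the remaining glycans.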